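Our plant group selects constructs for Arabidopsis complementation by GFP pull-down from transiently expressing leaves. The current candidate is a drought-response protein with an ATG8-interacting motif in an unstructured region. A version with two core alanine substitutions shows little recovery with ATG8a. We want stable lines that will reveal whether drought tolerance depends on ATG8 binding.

1. Also delete the core and downstream flank, initially −1 through +8 from the aromatic residue, because alanine substitutions can eliminate one partner while leaving others to support function.

2. Assay wild type and both mutants against the entire family, meaning nine isoforms here, as against six in mammals. ATG8a alone could conceal retained binding.

3. Label a construct binding-deficient only if all wild-type interactions fall sharply. The deletion window derives from one protein and may not suit plants.

4. Transform both to compare tolerance with binding, favoring the substitutions if they qualify.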